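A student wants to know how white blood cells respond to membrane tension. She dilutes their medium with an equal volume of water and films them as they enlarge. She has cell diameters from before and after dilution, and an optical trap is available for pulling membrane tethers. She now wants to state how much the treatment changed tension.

**What should she predict?**

She should expect roughly unchanged tether force, even if it starts low. Doubling volume requires about 60% more area, and neutrophils store roughly 100% extra in folds.

**Why is enlargement poor evidence of tension?**

Folds apparently open at nearly constant tension, so neither swelling nor its biological effects demonstrate a rise.

**How can she find out?**

Laboratories report mixed results, so she should pull tethers from the same cells before and after dilution, alongside an isotonic sham. At constant bending rigidity, the squared force ratio gives the apparent tension ratio.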